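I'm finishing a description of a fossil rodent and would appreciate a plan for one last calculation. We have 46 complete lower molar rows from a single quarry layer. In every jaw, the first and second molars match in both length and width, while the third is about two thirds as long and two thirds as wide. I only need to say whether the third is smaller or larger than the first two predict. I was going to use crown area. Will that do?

Yes, area will do. The choice of measure can decide the direction when length and width follow different patterns along the row, as when a second molar is shorter but wider than the first. In such material, you would need separate verdicts for length and area.

Your first two molars match in both dimensions, so the prediction, 2M2 − M1, is just the size of the first molar by either measure. Your third molar is both shorter and narrower than that tooth. It must fall below the prediction either way, and a second analysis could not change the direction.

Go ahead by multiplying length by width for each crown. Calculate D = (M3 − 2M2 + M1)/M1 for each jaw, then resample whole jaws to put a 95% interval around the mean. You can write that the third molar is smaller than the inhibitory cascade predicts. When you quote the size of the shortfall, label it as crown area, as you would label any measurement.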